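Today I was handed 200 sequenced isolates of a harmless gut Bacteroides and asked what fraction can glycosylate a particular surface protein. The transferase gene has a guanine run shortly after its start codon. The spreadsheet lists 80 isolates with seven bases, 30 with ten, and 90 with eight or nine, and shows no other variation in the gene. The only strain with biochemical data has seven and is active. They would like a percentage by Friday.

These lengths arise because the polymerase slips while copying the run, gaining or losing bases. Eight and nine shift the frame early, so I can predict OFF for both. Ten restores the frame, which tempts me to answer 55%. But the run is translated, so ten also puts another glycine into the protein, and one added residue can be enough to disable a transferase. The evidence for that is limited to one enzyme, and I cannot tell whether mine behaves similarly.

I will therefore keep one column for frame and another for function, entering ten as intact in the first and unresolved in the second. My lower estimate counts only the proven allele, giving 80/200. My upper estimate adds the unresolved isolates, giving 110/200. Friday's answer is a predicted 40% to 55%.

To narrow it, I will request mass spectrometry on several independent ten-base isolates, with seven-base and eight-base controls. We must resequence those very cultures and verify that they make the surface protein. Ten becomes ON if the sugar is consistently there, and OFF if it is consistently undetectable.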